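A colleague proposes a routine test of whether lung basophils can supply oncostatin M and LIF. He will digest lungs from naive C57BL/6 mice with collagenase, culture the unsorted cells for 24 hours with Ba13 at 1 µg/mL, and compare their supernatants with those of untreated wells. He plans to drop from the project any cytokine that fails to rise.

The most important revision is to stimulate with MAR-1 at 1 µg/mL. Although Ba13 is an established activator of other basophil preparations, his dose leaves IL-4, oncostatin M and LIF at baseline in this one. MAR-1 induces all three, so he risks discarding both candidates because of his reagent.

Not every lab sees the same pattern. His first digest should therefore carry both antibodies at 1 µg/mL, an additional higher dose of Ba13, and isotypes to match. Ba13 remains an option if either dose works.

He should also bring the harvest forward. Even with MAR-1, waiting 24 hours increases background and misses the rise in LIF. Isotype wells belong in every run, as does an IL-4 ELISA to show that activation occurred.

A positive result will not identify the source. Other cells may contribute, and some neutrophils express Osm RNA, so a claim about basophils needs depletion or purification.

I recommend proceeding with MAR-1, matched isotypes and collection at 3 hours.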